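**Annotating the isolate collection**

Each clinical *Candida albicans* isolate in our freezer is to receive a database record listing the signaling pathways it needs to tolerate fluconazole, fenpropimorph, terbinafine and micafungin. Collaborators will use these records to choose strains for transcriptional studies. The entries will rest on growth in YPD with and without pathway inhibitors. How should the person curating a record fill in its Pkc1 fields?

1. **Use staurosporine for the terbinafine field.** The more selective cercosporamide can produce a false negative that collaborators would inherit. In one clinical isolate in YPD, 100 µg/mL cercosporamide heightens the effects of fluconazole and fenpropimorph but not terbinafine, while staurosporine heightens all three. Laboratory strains become hypersensitive to terbinafine without *PKC1* and recover tolerance when it is returned. Cercosporamide remains our starting choice for the other three fields.

2. **Set up the assay with its controls.** Use 2 µg/mL terbinafine and 37.5 ng/mL staurosporine in YPD, and measure OD600 after 48 hours at 30°C. Include vehicle and single-compound wells, because poor growth from the inhibitor alone must not be entered as sensitization.

3. **Cross-check unfamiliar pairings before entering a negative.** The pattern in step 1 may or may not hold across our collection. Test the antifungal with vehicle, cercosporamide and staurosporine in separate wells of the same plate, choosing doses at which each compound alone preserves most growth. Express each reading as a fraction of the corresponding well without antifungal, which accounts for the inhibitor's own effect.

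4. **Keep Pkc1 listed as a candidate when the inhibitors disagree.** Enter both outcomes, since the comparison does not say which to believe. Do not favor a cercosporamide negative because the same stock works with fluconazole. That control vouches for the fluconazole pairing alone.

5. **Name the inhibitor and partner in every entry.** Drugs that block the same pathway need not behave alike with a given inhibitor, so a result must never be copied from one field to another.

6. **Reserve firm assignments for genetics.** Staurosporine affects many kinases, which makes its enhancement supporting evidence. Release the record with that wording, and upgrade it once deletion and restoration of *PKC1* confirm the role in that isolate.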